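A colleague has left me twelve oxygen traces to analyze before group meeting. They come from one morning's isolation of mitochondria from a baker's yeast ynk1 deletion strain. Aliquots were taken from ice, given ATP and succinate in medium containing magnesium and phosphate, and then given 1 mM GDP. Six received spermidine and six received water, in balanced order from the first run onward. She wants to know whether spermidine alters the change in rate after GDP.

I should consider whether run one belongs with the others. In fresh wild-type mitochondria, GDP can stimulate respiration strongly once and much less in subsequent aliquots. There I would report the opening trace separately and establish a plateau before comparing anything. But that stimulation depends on nucleoside diphosphate kinase making ADP from ATP and GDP. YNK1 encodes that enzyme, and her strain lacks it. I therefore have no reason to set the first trace aside or ask her to repeat the day with preliminary runs.

I will analyze all twelve in the ordinary way. For each, I will fit the steady slopes on either side of the GDP addition and subtract the earlier rate from the later one. A negative value would not surprise me, as GDP can reduce respiration by around 10–15% without the kinase.

After my routine look for drift, I will report the spermidine mean minus the water mean with a confidence interval. The slide will say that these are technical replicates from a single isolation.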